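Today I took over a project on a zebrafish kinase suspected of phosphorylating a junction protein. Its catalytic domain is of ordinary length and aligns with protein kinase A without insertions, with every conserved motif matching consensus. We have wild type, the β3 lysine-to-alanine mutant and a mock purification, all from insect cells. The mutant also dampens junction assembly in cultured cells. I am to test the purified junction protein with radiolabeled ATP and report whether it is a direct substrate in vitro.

Is the lysine mutant a reasonable inactive control? I would doubt it in a divergent kinase, especially a DYRK with altered motifs or large inserts in the core, where the substitution can leave substantial activity. That would justify making several mutants and choosing among them by assay. This domain has consensus motifs and no insertions, so I expect near-background activity and will use the mutant we have.

I will run a short wild-type time course and choose a point in the linear range. Then I will incubate the junction protein with equal amounts of wild type or mutant, including the mock preparation and a substrate-only reaction. Everything goes on one gel, with a protein stain for loading and a single unsaturated exposure, and I will repeat the experiment independently.

Labeling with wild type, with the mutant and mock lanes near background, will support direct phosphorylation in vitro. The junction phenotype can be reported as a separate observation. Nothing here calls for more constructs, so I can book the radioisotope bench this week.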